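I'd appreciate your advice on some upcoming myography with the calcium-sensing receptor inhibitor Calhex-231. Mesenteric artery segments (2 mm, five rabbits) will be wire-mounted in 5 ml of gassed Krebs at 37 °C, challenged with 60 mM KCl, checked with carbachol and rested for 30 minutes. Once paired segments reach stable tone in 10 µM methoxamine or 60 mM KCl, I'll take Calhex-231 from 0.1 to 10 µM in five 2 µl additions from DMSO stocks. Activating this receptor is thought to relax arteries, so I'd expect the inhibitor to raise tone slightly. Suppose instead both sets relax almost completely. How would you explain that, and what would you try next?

The wire reports only force, so I first ask what I would see if Calhex-231 did nothing. The arteries would still receive DMSO, but five 2 µl additions to 5 ml come to just 0.2%. I would expect that to shift tone by a few percent, perhaps roughly ten. Near-complete relaxation would generally need solvent concentrations in the percent range, so DMSO is a poor explanation.

Tone could also fade with time, particularly with methoxamine. But both sets start from stable plateaus, and both would have to collapse during dosing. Drift might exaggerate the response, but it is unlikely to produce almost complete relaxation that follows the additions.

So I would treat the effect as real and ask what the two contractions share. At 60 mM KCl, the membrane is held depolarized near the potassium equilibrium potential, so opening potassium channels, including through endothelial hyperpolarization, can do little. Alpha-1 antagonism would explain only the methoxamine result. Both contractions, however, depend heavily on calcium entry through L-type channels and on the contractile machinery downstream. Inhibiting either would lower force even if the calcium-sensing receptor were absent, and would easily hide the small rise you expected.

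My leading explanation would be that Calhex-231 blocks voltage-gated calcium channels in the smooth muscle, independently of its intended receptor. That would not overturn the idea that receptor activation relaxes arteries. I would next repeat the curves without endothelium, alongside a time-matched vehicle segment, expecting the relaxation to persist. Then I would add calcium back to depolarized segments in calcium-free Krebs, comparing Calhex-231 with nicardipine. The most direct test would be whole-cell barium currents in isolated myocytes, where inhibition over a similar concentration range would support channel block. If the currents were spared, I would look at calcium sensitization in permeabilized arteries.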